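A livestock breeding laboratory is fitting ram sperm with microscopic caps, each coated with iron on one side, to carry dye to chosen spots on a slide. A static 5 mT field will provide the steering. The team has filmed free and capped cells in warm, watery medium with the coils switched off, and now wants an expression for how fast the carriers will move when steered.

A sperm advances a distance d with each beat and beats f times per second, so v = f × d. Dividing the steered case by the unsteered one gives

v(on)/v(off) = [f(on)/f(off)] × [d(on)/d(off)].

If the tail were a fixed motor, both ratios would be near one, because the cap is unchanged. However, a flagellum responds to how its head is held. In capped bull sperm, a static 5–10 mT field leaves the first ratio near one and raises the second to about 1.6, probably because restraining the head's side-to-side rotation alters the waveform. The starting estimate is therefore

v(on) ≈ 1.6 × v(off).

That factor rests on thin evidence from another species, so the ram value must be measured. Film capped cells with and without the field for three seconds at about 500 frames per second. Smooth positions over 0.1 seconds for v, obtain f from tail curvature, and calculate d = v/f to fill in both ratios. Finally, confirm that one swimmer's gain reverses when the field is switched off and that empty caps do not drift.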